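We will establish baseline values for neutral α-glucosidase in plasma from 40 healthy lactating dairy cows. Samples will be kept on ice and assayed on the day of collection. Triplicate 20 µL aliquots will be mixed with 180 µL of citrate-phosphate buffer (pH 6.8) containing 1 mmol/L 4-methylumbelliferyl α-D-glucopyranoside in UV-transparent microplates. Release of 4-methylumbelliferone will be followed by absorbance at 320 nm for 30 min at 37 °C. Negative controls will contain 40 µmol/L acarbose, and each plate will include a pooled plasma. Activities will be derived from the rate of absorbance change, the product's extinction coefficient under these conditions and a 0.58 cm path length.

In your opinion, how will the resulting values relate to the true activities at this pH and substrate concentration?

My first question is what else in the well absorbs at 320 nm. Plasma contributes a modest, steady background, which a rate measurement can tolerate. The substrate worries me more, because it already contains the coumarin chromophore. The intact glucoside peaks at about 315–320 nm, with an extinction coefficient of roughly 13,000 per molar per centimetre. At a final concentration of 0.9 mmol/L and a path of 0.58 cm, I get a starting absorbance of around 7. Most plate readers become unreliable near 3, so essentially no useful light reaches the detector.

Would diluting the substrate rescue it? I don't think so. The pKa of 4-methylumbelliferone is about 7.8, so at pH 6.8 roughly 90% is neutral, and that form absorbs near 320 nm much as the glucoside does. Each cleavage replaces one absorber with a very similar one. The slope depends on the difference between their extinction coefficients, which is small and could even be negative. Dividing by the product's full coefficient would be valid only if the substrate were nearly transparent.

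I also can't see the controls correcting this. The acarbose wells would look flat, but so would the uninhibited wells, and the pooled plasma would suffer the same problem.

I therefore expect values near zero or dominated by noise, far below the true activities and unusable as baselines. I would keep the reaction conditions and measure fluorescence in black plates, exciting at about 360–365 nm and reading near 450 nm, with product standards in the same plasma, buffer and substrate mixture. If only absorbance is available, I would move to about 350–360 nm, where the substrate absorbs far less, and calibrate with the measured product-minus-substrate coefficient at pH 6.8.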